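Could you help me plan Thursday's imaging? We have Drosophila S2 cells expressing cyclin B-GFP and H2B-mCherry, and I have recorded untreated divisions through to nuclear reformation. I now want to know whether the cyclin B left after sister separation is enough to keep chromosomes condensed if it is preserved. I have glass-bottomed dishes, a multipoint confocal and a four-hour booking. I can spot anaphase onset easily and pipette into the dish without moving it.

Use MG132 to preserve the cyclin B, and add it while your cells are still in metaphase. In S2 cells it needs a head start of roughly 30–60 minutes, so a cell dosed as you see it separate will exit normally. Addition at onset or 1–2 minutes beforehand works in human U2OS and RPE1 cells because their lag is much shorter. You cannot predict onset half an hour ahead, so treat many cells and choose afterwards.

1. In drug-free medium, save as many metaphase positions as you can visit in five minutes. Do not prefer cells that look ready to separate.
2. Take one baseline round.
3. Bring the dish to 20 µM MG132, write down the time and leave the drug on.
4. Revisit every position for at least an hour. Expect the earliest anaphases to finish normally, even when the drug is good.
5. Keep cells whose sisters part about 30–60 minutes after addition. Any still in metaphase beyond that will probably remain stuck.
6. Image your chosen cells faster if needed. Reserve at least two hours after dosing to capture an hour of arrest.
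7. Confirm that chromatids remain apart and condensed, without nuclei reforming, long after untreated cells would have exited. Look for lingering cyclin B-GFP at centrosomes.
8. After 30–60 minutes of arrest, add the Cdk1 inhibitor RO-3306 to 10 µM. Almost immediate exit would support your idea that residual cyclin B–Cdk1 maintains the state.

Score whole movies, since arrested cells often drift back into a metaphase-like arrangement, and make any midzone measurements before that happens. This is an anaphase-like state, so interpret it alongside your untreated divisions.

The window comes from few cells at one dose, and the yield is unknown. Check it on Thursday by plotting each cell's fate against the interval from dosing to onset.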